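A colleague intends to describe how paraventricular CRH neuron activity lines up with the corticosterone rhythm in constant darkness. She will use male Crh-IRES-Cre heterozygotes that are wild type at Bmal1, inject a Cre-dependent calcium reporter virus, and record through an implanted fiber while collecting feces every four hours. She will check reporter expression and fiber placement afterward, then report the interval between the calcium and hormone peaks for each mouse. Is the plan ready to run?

Yes, it is. Cre copy number becomes a concern when this driver is used to delete floxed Bmal1. In males, one copy can leave BMAL1 in paraventricular CRH neurons while two remove it, so a normal rhythm in a heterozygote can be misread as showing that the gene is dispensable. Results differ between labs, which is why anyone attempting that deletion should stain for BMAL1 in their own one- and two-copy mice.

Her animals have wild-type Bmal1, and none of her conclusions depends on removing a gene. Cre only has to switch on the viral reporter, which a single copy does in these neurons. Her planned histology checks exactly what she relies on, namely that the reporter is expressed in the right place beneath the fiber. Breeding homozygotes would cost time and introduce a second knock-in allele that would need its own controls.

Calculating the interval within each mouse is also sensible, because it preserves individual differences in timing. She should go ahead with the heterozygotes as planned.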